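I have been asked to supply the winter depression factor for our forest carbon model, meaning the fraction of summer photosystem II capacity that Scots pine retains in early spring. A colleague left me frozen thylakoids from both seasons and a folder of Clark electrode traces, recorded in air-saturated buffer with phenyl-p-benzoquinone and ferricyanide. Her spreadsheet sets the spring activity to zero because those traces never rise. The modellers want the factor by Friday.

That zero would tell the model that spring needles cannot split water. Can these traces show that? Pine thylakoids consume oxygen in the light, even with both acceptors, and do so more strongly after cold acclimation. Uptake could be hiding real production. Dark baselines won't reveal it, and the summer denominator is probably low too.

I need to remeasure both seasons with the uptake starved of oxygen. I'll keep 250 µM quinone and 500 µM ferricyanide and bubble nitrogen through the closed chamber to zero. Then I'll add thylakoids in darkness and keep bubbling until the oxygen they introduce is gone, probably ten seconds. I'll stop the gas, seal without bubbles, and promptly illuminate for 60 seconds.

Evolved oxygen can restart uptake, so I'll fit early. Drift-corrected slope (nmol/mL/min) × volume (mL) × 60 ÷ chlorophyll (µg) gives µmol O₂/mg/h. My factor is spring divided by summer, labelled as a ratio of net rates, with 60-second yields alongside.

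Purging hasn't been widely tested, so I'll run matched aliquots in air. Lower traces there would confirm the interference.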